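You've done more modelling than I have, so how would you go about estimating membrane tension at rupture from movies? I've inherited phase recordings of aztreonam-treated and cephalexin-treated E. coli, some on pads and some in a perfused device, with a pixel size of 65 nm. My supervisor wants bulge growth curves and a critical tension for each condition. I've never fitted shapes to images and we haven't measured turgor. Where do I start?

Start with bulge radius against time, which your movies can give you. They can't give an absolute tension without a pressure. For a spherical bulge, tension is PR/2, where P is the pressure difference and R is the radius, so I'd report radius at rupture as the measurement and tension as an estimate.

Begin by hand in Fiji with about twenty cells per condition, using attached bulges in the perfused movies because pads can flatten bulges. Click five or more points around the free edge, avoiding the neck, and use Fit Circle. Record the radius, neck width and cell width from the first visible bulge to the last intact frame. Use a consistent edge, such as halfway between the dark interior and the background. The phase halo can bias this by a pixel or two, which is 13 to 26% of a 0.5 µm radius, so distrust the smallest bulges.

Once that works, automate it by finding edges along radial intensity profiles and fitting a circle by least squares with scikit-image, checking against your manual fits. Plot individual curves aligned to bulge onset, and keep a count of cells that never burst. If the radius is still climbing in the last frame, treat it as a lower bound. If it plateaus, look for a gap at the neck or movement independent of the cell, because even gentle flow can detach bulges, which then stop growing and persist. Score detachment as its own outcome, report its frequency per condition, and estimate tension only from attached bulges, since detached ones no longer share the cell's turgor.

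For pressure, E. coli turgor is roughly 30 to 300 kPa, giving 7.5 to 75 mN/m for a 0.5 µm radius. Lipid bilayers typically rupture around 10 mN/m, but your value describes the inner and outer membranes together, and turgor may fall as the bulge swells. Show the whole range, and say that comparing the drugs assumes equal pressure. Both mainly inhibit PBP3, so similar results would be unsurprising.

Analyse pads separately, compare the drugs at matched flow and treat each day as a replicate. Before promising a critical tension, check whether rupture radii actually cluster. If attached bulges sit at a constant size and burst at scattered times, a survival curve describes them better than a threshold.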